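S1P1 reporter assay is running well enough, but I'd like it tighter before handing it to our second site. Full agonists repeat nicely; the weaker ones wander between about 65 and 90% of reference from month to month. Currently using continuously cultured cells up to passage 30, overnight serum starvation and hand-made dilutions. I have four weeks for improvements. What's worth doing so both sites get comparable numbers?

The biggest gain will probably come from replacing continuous culture with one frozen cell bank for both sites. Partial agonist maxima follow receptor expression and coupling, so drift with passage shows up there while full agonists still look steady.

1. In week one, expand early-passage cells, test for mycoplasma and compare them with your late-passage cells on the same plate. A difference in the weak agonists' maxima would support drift. Reserve one serum lot for both sites, since serum contains S1P that can desensitise the receptor.

2. In week two, freeze a master bank and enough single-use vials for the project. Fix the seeding density and recovery time. Compare your current starvation with about four hours and a timed sixteen hours in 0.1% fatty-acid-free BSA, then keep the most consistent condition that gives a good window.

3. Alongside that, standardise the dilutions. Make ten-point, threefold series in DMSO as single-use plates, with final DMSO constant at around 0.1%. Many S1P1 ligands stick to plastic, so use BSA in aqueous steps and change tips between them. S1P itself is best prepared separately with BSA. Automation helps if available, but isn't worth buying for this.

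4. In week three, run at least three independent days with two operators. Put a full reference curve and a partial agonist control on every plate. Reasonable starting limits are Z′ above 0.5, reference EC50 within threefold of its established value, and the partial control within ten percentage points of its mean. That last control catches the drift your reference misses.

5. In week four, have both sites test the same six to ten blinded compounds, using shared reagent lots, incubation times and curve-fitting rules. Ship materials the week before.

If freshly thawed cells respond poorly, use a fixed window of two to five passages after thawing. If a site offset persists, report efficacy against the partial control as well, and check that the rank order agrees.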